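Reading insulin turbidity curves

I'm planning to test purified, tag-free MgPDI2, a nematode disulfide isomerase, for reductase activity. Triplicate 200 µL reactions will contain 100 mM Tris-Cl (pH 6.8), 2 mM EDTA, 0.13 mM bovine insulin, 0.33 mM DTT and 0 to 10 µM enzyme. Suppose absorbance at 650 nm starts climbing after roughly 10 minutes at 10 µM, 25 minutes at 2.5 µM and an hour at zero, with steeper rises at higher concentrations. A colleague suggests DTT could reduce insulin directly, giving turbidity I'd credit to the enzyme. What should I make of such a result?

Let's follow what makes the solution cloudy. Reducing insulin's interchain disulfides releases the B chain, which aggregates and scatters light. DTT can do this directly, so your colleague has the chemistry right. But we have measured that route in the zero-enzyme reaction, which contains the same DTT and takes an hour to turn cloudy. To explain onset at 25 and 10 minutes, the background would have to accelerate as we add enzyme, and a fixed DTT concentration gives it no reason to.

Could the enzyme stock bring something else along? Any reductant in its storage buffer would rise with dose. However, reproducing a sixfold shorter lag would probably take enough to multiply the existing 0.33 mM DTT, which is unlikely unless we add a large volume of strongly reducing buffer. Matching the storage buffer across wells takes care of that. The protein's own thiols contribute roughly tens of micromolar at most, against 660 µM from DTT. Meanwhile, EDTA binds trace metals that could oxidise DTT or precipitate insulin, and pH 6.8 keeps the uncatalysed reaction slow.

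We might also ask whether MgPDI2 itself precipitates. It would have to do so substantially, and only after a dose-dependent delay, in a mixture where insulin is already known to precipitate on reduction. Faster insulin reduction is the much simpler explanation, and wells lacking insulin or DTT would provide an easy confirmation.

So we should read these curves as showing that MgPDI2 has concentration-dependent disulfide reductase activity in vitro, with DTT supplying the electrons. We can report lag times and maximum slopes alongside the DTT-only background. Because turbidity also depends on aggregation, the sixfold shorter lag is not a sixfold catalytic rate, and isomerase activity would need its own assay, such as refolding scrambled RNase.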